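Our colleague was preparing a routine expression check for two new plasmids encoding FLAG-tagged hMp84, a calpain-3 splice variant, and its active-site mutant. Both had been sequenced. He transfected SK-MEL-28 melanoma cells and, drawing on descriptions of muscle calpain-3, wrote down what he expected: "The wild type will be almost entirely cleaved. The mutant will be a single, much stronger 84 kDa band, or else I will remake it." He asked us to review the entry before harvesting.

This criterion could make him discard a good plasmid. An active-site mutation stops the protein from cutting, but leaves intact the sites at which other enzymes could cut it. Nor does rapid autolysis of the muscle isoform establish how a splice variant behaves in melanoma cells.

He should expect substantial, roughly equal 84 kDa bands and similar fragments, perhaps lighter in the mutant. That expectation rests on limited qualitative evidence, and no second protease has been identified, so his own line needs checking.

He should harvest empty vector, wild type and mutant together at 24 hours, keeping attached and floating cells separate. A calpain-3 antibody can reveal fragments that have lost the tag, and a parallel sample lysed directly in denaturing buffer will control for breakdown during extraction. For each lane, he should divide fragment signal by fragment plus full-length signal. An unchanged fraction in the mutant points to other proteases, while a partial drop suggests both routes.

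Activity needs its own test, ideally substrate cleavage. The wild type can detach cells while an equally fragmented mutant leaves them largely unharmed.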